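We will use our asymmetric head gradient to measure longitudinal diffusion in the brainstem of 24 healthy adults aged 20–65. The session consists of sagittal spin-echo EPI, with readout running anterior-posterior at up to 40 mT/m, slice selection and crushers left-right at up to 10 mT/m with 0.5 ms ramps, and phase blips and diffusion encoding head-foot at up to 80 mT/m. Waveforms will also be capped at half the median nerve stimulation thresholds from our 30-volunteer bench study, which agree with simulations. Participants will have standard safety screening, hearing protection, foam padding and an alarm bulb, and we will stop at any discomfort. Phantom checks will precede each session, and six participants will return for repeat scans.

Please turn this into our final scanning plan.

The stimulation limits look reasonable. Half the median threshold does not guarantee that nobody feels anything, but the bench measurements agree with simulation, and participants can stop the scan. The left-right gradients slew at only 20 T/m/s, so their short ramps are not a particular concern. I see no reason here to lower the caps or repeat the bench study.

An asymmetric coil also raises the question of concomitant fields. The extra low-order terms usually come from the transverse axes, whereas the strongest gradients here run head-foot, and matched diffusion lobes on either side of the refocusing pulse should largely cancel their own contribution. Gradient nonlinearity should be modest with the brainstem near isocentre, and the phantom checks should expose drift or serious eddy current distortion.

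What the phantom cannot reproduce is a pulse. The brainstem moves and deforms with each heartbeat, mainly head-foot, which is exactly the direction being encoded. Uneven motion within a voxel during systole attenuates the diffusion-weighted signal while barely affecting the unweighted image, so it reads as faster longitudinal diffusion. Foam padding cannot restrain this internal movement. Because pulsatility can change between 20 and 65, the error could also masquerade as an age effect, and a bias that is stable within each person would survive the six repeat scans. I am fairly confident that some ungated images would be affected, though less sure how far the final estimates would shift.

The final plan should retain the stated waveforms, caps, safety measures, phantom checks and repeat visits, with cardiac gating added. Trigger from the ECG and acquire slices in diastole, starting roughly 350 ms after the R wave and finishing before the next beat. Gate the unweighted and diffusion-weighted images identically, with a repetition time of at least five seconds so that heart rate has little effect on signal recovery.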